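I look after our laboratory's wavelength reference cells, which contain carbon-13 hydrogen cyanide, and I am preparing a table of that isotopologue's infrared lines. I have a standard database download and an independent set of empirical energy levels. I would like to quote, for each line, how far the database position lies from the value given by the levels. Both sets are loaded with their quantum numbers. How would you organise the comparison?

Establish which transition each record describes before joining anything. Database branch letters can be wrong on many lines whose other fields are intact. A direct join then selects the wrong upper J and creates an apparent position error of roughly 3J cm⁻¹. This is known for the main isotopologue in one release, so measure the rate for yours.

Get the parent list named by the reference codes, flagging calculated positions and omitting incomplete assignments. Match on identical lower state, wavenumber within 0.005 cm⁻¹ and intensity within twofold, ignoring branch, upper J and upper parity. Use equal temperatures and watch the abundance scaling, which is about a hundredfold for carbon-13. Confirm that other tolerances give the same pairs.

Count the differing upper labels. If there are practically none, join directly. Otherwise, let your levels decide which allowed J′, from J″ − 1 to J″ + 1, fits E″ + ν. Check your parsing, then fix branch and parity in a copy.

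Run your comparison on that copy without limiting the wavenumber difference, and report changed labels and unmatched lines apart from the position differences.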